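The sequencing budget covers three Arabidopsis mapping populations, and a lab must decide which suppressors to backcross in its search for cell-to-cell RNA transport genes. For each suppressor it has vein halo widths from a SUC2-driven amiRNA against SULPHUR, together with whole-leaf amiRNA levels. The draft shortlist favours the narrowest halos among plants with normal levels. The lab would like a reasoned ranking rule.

The RNA originates in companion cells, so halo width includes phloem delivery via primary plasmodesmata and can understate local defects. Before ranking, cross candidates to an epidermal ATML1 reporter, segregating away the SUC2 construct, so that bleaching requires secondary plasmodesmata.

Roughly, mesophyll amiRNA M equals epidermal supply E times transfer efficiency t. Whole-leaf abundance cannot separate these factors, and one mutation can lower both. Dividing gives t ≈ M/E. Prioritise mutants with partially regreened blades, M/E below the parent's and, ideally, intact epidermal silencing, including those previously excluded for low abundance.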